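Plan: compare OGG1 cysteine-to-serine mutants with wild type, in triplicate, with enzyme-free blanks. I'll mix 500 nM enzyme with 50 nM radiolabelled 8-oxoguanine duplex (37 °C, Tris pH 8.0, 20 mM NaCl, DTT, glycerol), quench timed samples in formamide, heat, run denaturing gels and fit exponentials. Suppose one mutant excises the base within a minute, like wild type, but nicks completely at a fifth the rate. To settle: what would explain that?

The obvious reading is that the substitution selectively slows the lyase step. With a tenfold excess of enzyme these are single turnovers, so product release does not set the rate. The base is removed promptly, and the delay lies in cutting the resulting abasic site.

Could the mutant simply hold that intermediate too weakly? To give a fifth of the rate with normal chemistry, it would have to occupy only about 20% of the sites, which at 500 nM enzyme means a dissociation constant of roughly 2 µM. OGG1 normally binds abasic DNA in the low nanomolar range, and 20 mM NaCl favours tight binding. Even a tenfold loss of affinity would leave most sites occupied. A loss of a hundredfold or more is implausible for a conservative substitution that leaves excision fast at the same site.

The lyase reading holds. The mutant carries out strand cleavage about five times more slowly, most likely because the substitution disturbs the active-site geometry or proton transfers needed for β-elimination. Complete nicking shows that the cysteine assists this step but is not essential.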